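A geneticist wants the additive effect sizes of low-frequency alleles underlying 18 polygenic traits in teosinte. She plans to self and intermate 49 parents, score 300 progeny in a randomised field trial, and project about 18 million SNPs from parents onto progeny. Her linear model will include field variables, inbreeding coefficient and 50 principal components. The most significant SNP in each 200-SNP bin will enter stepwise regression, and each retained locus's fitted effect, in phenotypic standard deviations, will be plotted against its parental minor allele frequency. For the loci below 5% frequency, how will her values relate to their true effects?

Let's follow one rare allele from parent to plot. We have 98 parental chromosomes, so below 5% means one to four copies. If parents contribute evenly, we get roughly 6 to 25 copies among 300 progeny, bunched in a few families, and some alleles will barely be transmitted. Projection then labels these plants without adding information. An allele private to one parent travels with a long haplotype, so its coefficient also collects its neighbours' effects.

Next we measure the plants and fit the model. The standard error is roughly the residual standard deviation divided by the square root of 2Np(1−p). Taking a residual near 0.8 phenotypic standard deviations, we get about 0.33 at 1% frequency, 0.17 at 4% and 0.07 at 30%. Selfing helps a little by making homozygotes. Fifty principal components, though, absorb much of the variation among families from 49 parents. That removes real signal along with the structure and widens these errors.

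Now we choose the best SNP in each of about 90,000 bins and run stepwise selection. If entry takes four to five standard errors, a rare allele needs a fitted effect of roughly 0.7 to 1.6 standard deviations, while a common one needs about 0.3. A rare allele with a true effect of 0.3 is almost always left behind, and gets through only when noise has multiplied it severalfold. We then report its effect from those same plants. This bias would be minor only if true effects comfortably exceeded the threshold, which few will for polygenic traits.

So her values below 5% will systematically overstate the true magnitudes, often twofold or more, and some loci will be false positives. The plot will rise towards rare alleles even if true effects are unrelated to frequency. She should re-estimate the selected effects in independent progeny with many more carriers, and run simulated frequency-independent effects through her whole pipeline to see how much of the trend it creates.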